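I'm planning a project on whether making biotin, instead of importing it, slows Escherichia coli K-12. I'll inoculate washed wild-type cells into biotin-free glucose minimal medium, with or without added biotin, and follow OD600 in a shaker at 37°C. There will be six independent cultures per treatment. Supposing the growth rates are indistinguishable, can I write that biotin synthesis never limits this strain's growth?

No, because that claim covers all conditions and your test samples one of the kindest. A process can have capacity to spare in easy circumstances and become the bottleneck when demand rises.

Cell biologists meet this with stress granules, the RNA–protein clusters that form in troubled cells. Blocking splicing prevents them, but you can't see that in untroubled cells, which have hardly any. A stressor must be added first.

Your 37°C flasks may likewise contain no shortfall for biotin to relieve. You would then underestimate its value, however good the replication.

There is a specific reason to try temperature. Staphylococcus aureus also makes biotin, and supplying it can leave growth unchanged at 37°C while making it roughly 50% faster at 30°C. The cause is unproven, results differ among labs, and E. coli needs its own test. Run both treatments at 30°C, 37°C and about 42°C, giving slow cultures time to grow, and compare exponential doubling times at each. Include a biotin synthesis mutant, which should fail without the supplement. If all comparisons remain negative, write "no detectable benefit" and list the medium and temperatures.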